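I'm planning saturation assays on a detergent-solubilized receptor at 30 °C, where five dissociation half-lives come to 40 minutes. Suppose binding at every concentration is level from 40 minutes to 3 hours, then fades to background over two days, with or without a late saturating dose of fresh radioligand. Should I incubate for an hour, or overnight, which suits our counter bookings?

Best answer: A rise followed by a fall raises the question of which part represents equilibrium. If intact sites slowly relax to weaker binding, the late value is the right one. That seems to explain Sf9-derived M2 receptor in digitonin, whose N-methylscopolamine binding at 30 °C peaks around 20 minutes and should be read at about 15 hours.

That interpretation needs surviving sites, however. M2 binding settles above zero, and merely weakened sites should respond to more ligand. In your scenario the signal disappears altogether and a saturating dose restores nothing, which is ordinary inactivation. You also have hours of steady binding beforehand at every concentration. An overnight assay would simply count fewer working receptors, so follow the five-half-life rule and incubate for an hour.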